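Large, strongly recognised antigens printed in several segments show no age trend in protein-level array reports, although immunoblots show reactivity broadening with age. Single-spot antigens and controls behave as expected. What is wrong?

The likeliest fault is how segments are combined into one protein score. Taking the brightest lets an early, dominant segment hide responses appearing elsewhere. Single-spot antigens bypass this step.

Check the summary rule and plot each segment against age from the spot-level files to see whether they move together. If one stays high and flat while weaker segments rise, average all their log signals, using the same segments at every age. Include the bright one, since it may be the strongest real response. Averaging can still dilute changes, so also report segments individually, plus the number positive per protein, using segment-specific negative control cutoffs. No new slides are needed.

If any segments plateau at high intensity, check for saturation. Rescan at lower gain for clipped pixels, or rerun a few sera at tenfold greater dilution.

If neither applies, test those sera against full-length protein by ELISA. The segments may lack the relevant epitopes, or the extra blot bands may be different proteins.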